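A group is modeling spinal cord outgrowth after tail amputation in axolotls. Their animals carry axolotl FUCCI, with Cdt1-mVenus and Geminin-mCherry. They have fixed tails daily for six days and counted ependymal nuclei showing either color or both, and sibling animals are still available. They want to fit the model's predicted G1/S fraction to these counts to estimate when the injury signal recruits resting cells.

The right quantity to fit follows from how a nucleus acquires its colors.

In G0/G1, it contains only mVenus. At G1/S, mCherry accumulates before mVenus has gone, giving both colors. Through S and into G2, only mCherry remains. Then mVenus returns before division, possibly because its replication-coupled degradation has stopped, and the cell shows both colors through mitosis.

Set mitoses aside by their condensed chromatin. The remaining double-positives, as a fraction D of all nuclei, satisfy

D = G1/S fraction + G2/M fraction.

Fitting D as G1/S therefore treats cells about to divide as new recruits, which can distort the estimated recruitment time.

Two unknowns require a second measurement. G1/S cells have not detectably begun replication, whereas G2/M cells finished it hours ago. A short EdU pulse misses both, but one reaching back across G2 labels the second group. If u is the EdU-negative share of double-positives, then

G1/S fraction = D × u, and G2/M fraction = D × (1 − u).

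This gives the procedure.

1. Label siblings with EdU until each fixation time. Exceed G2 plus M, about 9 hours in spinal cord, without allowing labeled daughters to reach the next G1/S.
2. Confirm that mitoses and most mCherry-only nuclei are labeled, while mVenus-only nuclei are essentially unlabeled. Lengthen the pulse for unlabeled mitoses, and shorten it if many mVenus-only nuclei are labeled.
3. Leave colorless nuclei unassigned, investigating silencing or signal loss if they are common.
4. Measure D and u for each day, and fit D × u. Report the older counts as "G1/S or G2/M."

The correction may be slight during a synchronized wave of entry, but that day's u cannot be borrowed for unsynchronized tissue. Results differ between labs, so check the assumed color order by following live cells through a full cycle.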